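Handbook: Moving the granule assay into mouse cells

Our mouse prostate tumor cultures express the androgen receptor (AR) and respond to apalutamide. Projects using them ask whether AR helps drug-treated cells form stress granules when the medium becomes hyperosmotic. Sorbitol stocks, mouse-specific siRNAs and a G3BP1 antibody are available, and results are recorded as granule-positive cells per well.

1. Check for sensitization first, because transfer from human cells is unproven. Try 24 hours of 10 µM enzalutamide, then about 20 µM arsenite for an hour. Responsive cells form granules only with both.
2. Titrate sorbitol upward from zero in control-siRNA cells pretreated for 24 hours with apalutamide or vehicle. Use the weakest concentration giving distinct granules with antagonist while each agent alone gives background. This choice is decisive, because a standard strong shock may override AR's contribution, as arsenite does above roughly 100 µM.
3. Compare knockdown with control under that combination, initially fixing at 30, 60 and 75 minutes. With arsenite, the lag shows at 30–60 minutes and fades by 75. Sorbitol may act faster, so sample while your controls are still assembling.
4. Log an early shortfall that disappears as slower assembly, since a supporting factor need not be essential.
5. Confirm with a separate siRNA, and check granule protein levels and assembly under strong stress, because off-target effects or damaged machinery could mimic the lag.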